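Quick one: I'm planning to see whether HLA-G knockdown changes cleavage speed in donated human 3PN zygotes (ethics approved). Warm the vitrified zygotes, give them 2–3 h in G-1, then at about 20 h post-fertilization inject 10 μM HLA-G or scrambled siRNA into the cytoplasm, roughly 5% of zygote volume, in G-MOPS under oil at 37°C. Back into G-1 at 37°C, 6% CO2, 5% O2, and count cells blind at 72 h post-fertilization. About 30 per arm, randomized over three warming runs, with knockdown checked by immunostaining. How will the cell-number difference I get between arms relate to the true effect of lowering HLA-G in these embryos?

Let's put the two arms side by side. Both share the 3PN background, warming, puncture, injected volume and RNA load. Injection could slow or arrest embryos, but we inflict it equally, so it can't systematically create a difference. Does it cancel completely? Not quite, because an embryo arrested by the needle can't respond to knockdown. If roughly 10–20% arrest that way, a true one-cell gap becomes 0.8–0.9 cells. We would need to lose much of each arm to hide the effect, which is unlikely with competent injection and would be obvious in the controls.

What else differs? The sequences do, so scrambled RNA won't cancel off-target effects specific to the HLA-G siRNA. Our twentyfold dilution gives roughly 0.5 μM inside, enough to make these possible. However, an unintended target would have to fall far enough to limit cleavage within about two days. That justifies confirming a positive result with a second sequence, but we wouldn't expect it to dominate.

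Then we have timing. The siRNA has about 52 hours to act and won't remove existing protein, so the earliest divisions may see little depletion. Our immunostaining will show whether the protein actually fell.

Provided it did, we should get a fair estimate of the effect of the HLA-G reduction achieved, perhaps slightly shrunk by injection-related arrest. If HLA-G supports cleavage during this window, the knockdown arm should have fewer cells at 72 hours.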